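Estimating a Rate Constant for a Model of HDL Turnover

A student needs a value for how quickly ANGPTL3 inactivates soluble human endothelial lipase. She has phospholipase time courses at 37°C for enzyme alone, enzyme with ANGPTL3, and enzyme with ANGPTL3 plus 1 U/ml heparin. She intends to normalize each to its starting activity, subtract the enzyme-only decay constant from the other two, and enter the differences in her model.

She first needs a fourth curve, for enzyme with heparin alone. This dose can make the enzyme decay over one and a half times as fast even as it shuts out ANGPTL3. Her subtraction would credit that extra loss to the inhibitor, and normalizing cannot remove a difference in rate.

She should run all four conditions together and fit ln(activity) against time, taking k as the negative slope. The inhibitor's contribution in heparin is k(heparin plus ANGPTL3) − k(heparin alone), which approaches zero with full protection. Evidence for the destabilization is limited, so her model should not assume it occurs in vivo.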